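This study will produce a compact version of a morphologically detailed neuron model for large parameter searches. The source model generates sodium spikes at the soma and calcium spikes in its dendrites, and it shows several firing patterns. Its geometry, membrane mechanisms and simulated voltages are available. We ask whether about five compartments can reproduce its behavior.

We will treat the distance between spike generators as the principal fitted quantity. Conventional branch collapse reduces that distance, potentially eliminating tonic firing in Purkinje models or bursting in neocortical pyramidal models. Area correction and added dendritic load do not recover it.

**Reference.** We will catalog every firing mode, its eliciting conditions, and the accompanying somatic and dendritic voltages.

**Construction.** The soma will remain unchanged. Dendrites will become three consecutive cylinders, each of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, where rᵢ and lᵢ describe its constituent branches. A long, thin coupler with active and passive dendritic properties will join them to the soma. The two proximal dendritic compartments will receive smooth-dendrite capacitance and the distal pair spiny-dendrite capacitance.

**Scaling.** C will equal source dendritic area divided by compact dendritic area, coupler included. It will multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities.

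**Primary fit.** From a provisional length of 400 µm and diameter of 3 µm, we will vary the coupler at the model's own axial resistivity, always recomputing C. A candidate must retain every cataloged mode. Missing bursts will prompt both lengthening and shortening, since either excess or insufficient distance can be responsible. Immediate bursting in a Purkinje model will prompt lengthening.

**Secondary fit.** Any extracellular potassium accumulation coefficient will start at its original value divided by C and be adjusted to match tonic duration. Multiplying it by C would hasten accumulation and cut that phase short.

**Validation.** For a Purkinje cycle, we will require no calcium spikes during tonic firing and one per burst. Both models will receive identical perturbations. Where a pump drives the cycle, progressive sodium-potassium pump block should yield continuous bursting followed by depolarization block.

**Limitations.** Existing support is qualitative and confined to one hand-tuned cell model. The coupler is not anatomical, so network use will require separate synaptic tests.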